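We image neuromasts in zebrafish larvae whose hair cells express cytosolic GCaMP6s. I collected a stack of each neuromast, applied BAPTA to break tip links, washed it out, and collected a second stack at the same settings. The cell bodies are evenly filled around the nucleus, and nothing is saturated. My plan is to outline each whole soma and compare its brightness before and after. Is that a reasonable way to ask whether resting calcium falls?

Yes, go ahead with whole-soma outlines. The upper soma needs excluding when cells are loaded with an AM ester such as Fluo-4 AM, because apical organelles appear to trap dye that stays bright after transduction stops. Your cells make their own indicator in the cytosol, so there is no ester to enter those organelles, and the even filling agrees with that.

Match each cell between stacks, subtract background, and divide its mean intensity after BAPTA by its starting value. Compare those ratios with ratios from mock-treated larvae to allow for bleaching.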